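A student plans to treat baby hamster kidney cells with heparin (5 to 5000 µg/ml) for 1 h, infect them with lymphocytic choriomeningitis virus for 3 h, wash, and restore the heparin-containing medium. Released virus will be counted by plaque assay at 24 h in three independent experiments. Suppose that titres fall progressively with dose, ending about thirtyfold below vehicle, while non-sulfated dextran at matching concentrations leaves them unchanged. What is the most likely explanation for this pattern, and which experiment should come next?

Dextran controls for polymer mass but not charge, so heparin toxicity deserves consideration. The top dose is roughly 0.3 mM in chains and adds about 20 mM sodium to medium containing around 150 mM. Some calcium binding and slower growth are possible, but a thirtyfold fall through toxicity would require losing about 97% of productive capacity in a day. Heparin is generally well tolerated, and even halving cell number would explain only about twofold.

Heparin also travels with the supernatant into the plaque assay. If top-dose samples contain roughly 100,000 plaque-forming units per ml, counting at a thousandfold dilution leaves 5 µg/ml, the bottom of the tested range. Since the full effect needs a thousand times more, carryover should contribute little, although it could matter in barely diluted samples.

Heparin vastly outnumbers virions at every dose and will not run out. The gradual response therefore suggests weak or partial competition. With a replication cycle of roughly 8 to 12 hours, restored heparin can also inhibit a second round, so two five- to sixfold reductions could give the whole effect.

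The likeliest explanation is real, sulfation-dependent inhibition of attachment or entry, compounded during spread. The next experiment should vary the time of addition, giving heparin to cells alone with washout, during adsorption, or only after entry. Ammonium chloride added after entry would restrict infection to one round, scored by nucleoprotein staining alongside viability. Inhibition should be strongest when heparin is present during adsorption.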